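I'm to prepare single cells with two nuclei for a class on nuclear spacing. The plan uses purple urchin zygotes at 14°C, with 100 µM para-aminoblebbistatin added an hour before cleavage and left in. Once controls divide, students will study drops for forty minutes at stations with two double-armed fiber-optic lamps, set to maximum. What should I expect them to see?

The obvious fear is adding the drug too late, but an hour's lead is enough in this species. What gives me pause is the long, bright viewing of a condition that only a chemical is sustaining. If light takes that chemical out of action, the condition can vanish because people are looking at it.

Here, myosin would resume pulling and put a furrow between the nuclei. I should expect constricting embryos, some reaching two cells, and students concluding that cleavage doesn't need myosin.

I can't lean on the word "photostable". Lamps like these can release the block in 5–7 minutes, probably by inactivating the drug, perhaps with help from heat. So I'll keep the culture in a dark incubator and hand out fresh 200–300 µL samples for short looks in dim transmitted light, to be discarded afterward. For the long spacing measurements, I'll wait for two nuclei and fix embryos from the unexposed culture with the lights low.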